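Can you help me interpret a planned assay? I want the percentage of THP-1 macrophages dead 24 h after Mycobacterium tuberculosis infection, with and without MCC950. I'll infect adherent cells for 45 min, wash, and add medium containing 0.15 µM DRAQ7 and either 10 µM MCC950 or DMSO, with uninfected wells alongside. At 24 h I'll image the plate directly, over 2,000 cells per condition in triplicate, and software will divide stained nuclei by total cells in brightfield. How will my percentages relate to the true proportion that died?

Let's start with what makes a nucleus light up. DRAQ7 is excluded by intact membranes, but it can pass through gasdermin D pores before a cell ruptures, so we could count a few cells that would have repaired themselves. To distort the result, many would have to take up enough dye to score and then survive. Macrophages with sustained permeability generally die, so over 24 hours we expect that group to be small. The dye is well tolerated in long incubations, and 0.15 µM is a low dose. We can confirm that dead nuclei clear the threshold with a detergent-treated well.

Next we follow the handling, because dead cells could be lost. Our only wash comes at 45 minutes, before most of the death develops. After that, we add dye and image without removing anything. Pyroptotic and necrotic macrophages mostly remain on the surface, and loosened ones tend to settle. Some will disintegrate, be engulfed or be hard to outline in brightfield, but these would have to be a substantial share of the corpses to change the picture. That is unlikely at 24 hours unless infection is destroying the monolayer, which total counts against the uninfected wells would reveal.

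Then we have the drug and its solvent. DMSO can dampen inflammasome activity at high concentrations, but a typical dilution gives roughly 0.1%, matched between arms. MCC950 should not interfere with far-red fluorescence. If it diverts cells towards another lytic death, we still count them, as we should, missing only those in early apoptosis with intact membranes.

So we can expect the percentages to be a good approximation of the true proportion dead at 24 hours, among cells present after the wash, with perhaps a slight undercount. We can run the assay as planned, use the uninfected wells as the baseline, and read a reduction with MCC950 as less cell death by that time.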